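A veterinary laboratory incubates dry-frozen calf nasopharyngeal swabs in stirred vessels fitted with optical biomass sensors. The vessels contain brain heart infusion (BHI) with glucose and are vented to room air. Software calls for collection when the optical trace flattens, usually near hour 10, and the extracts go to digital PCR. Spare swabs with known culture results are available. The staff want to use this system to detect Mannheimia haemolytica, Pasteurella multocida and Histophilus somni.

**1. Should H. somni be dropped because the vessels have no CO₂ supply?**

No. Although it is normally given CO₂ and supplements in pure culture, it can increase from dry-frozen swabs in aerated BHI with glucose. Swab material or neighboring bacteria may meet its needs, though that explanation is untested. Each demanding organism needs its own check, and *Mycoplasma bovis* enriches poorly this way.

**2. Does a flat optical trace mean that the sample is ready?**

It means only that bulk growth has ended. *M. haemolytica* tends to level off around hour 8 and total bacteria around hour 10, while *P. multocida* and *H. somni* can peak near hour 14. A minority species can rise severalfold without registering on the sensor. Digital PCR counts precisely, but it cannot supply the growth lost by collecting early.

**3. How should the laboratory set the collection time?**

First, place known-positive and known-negative swab heads individually in 14 mL of BHI with 1% glucose. Stir vigorously at 35°C under an air-permeable seal, ignoring the software prompt.

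Second, pellet 1 mL at hour 0 and every two hours from 8 to at least 16.

Third, extract DNA and measure each species and total 16S, diluting enough to avoid saturating the partitions. Copies per fixed DNA mass reflect a target's share. For copies per milliliter, multiply copies per nanogram by total nanograms recovered and divide by the volume pelleted.

Fourth, graph each species separately for its culture-positive and culture-negative swabs. Combining them can produce a falling median even while the positives rise.

Finally, program the hour when the targets are jointly highest in positives, confirming separation from negatives, which can also give signal. Expect about 14 hours, but let the local curves decide because the evidence for that figure is limited. The resulting counts will not represent abundance in the calf.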